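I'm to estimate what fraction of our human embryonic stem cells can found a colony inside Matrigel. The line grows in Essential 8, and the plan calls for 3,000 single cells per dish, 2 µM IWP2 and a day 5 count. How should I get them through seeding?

I'd be measuring an ability in a very spare medium. If that medium falls short, able cells will score as unable. Mouse gut bacteria show almost no DNA synthesis in diluted fecal fluid, probably for want of nourishment, but do show it once rich broth is mixed in.

Essential 8 has no albumin, so it could be my thin fluid, and I could underrate the line.

My reflex would be Y-27632 alone, but that can leave sparsely embedded cells dying. I'll seed with 1% serum albumin plus 10 µM Y-27632, keeping the IWP2, and remove the albumin at 24 hours. The pair can match 10% CloneR, by an untested mechanism. Since labs don't all agree, I'll count triplicate dishes of the pair against each component alone and against CloneR.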